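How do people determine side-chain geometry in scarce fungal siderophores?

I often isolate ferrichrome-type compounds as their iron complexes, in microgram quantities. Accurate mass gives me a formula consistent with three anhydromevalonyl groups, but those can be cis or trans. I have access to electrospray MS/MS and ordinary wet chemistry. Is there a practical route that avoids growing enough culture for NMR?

Most people would fragment the complex they have isolated, but the cis and trans complexes yield similar spectra. The useful difference emerges once the iron is gone.

Test a little of your solution with excess 8-hydroxyquinoline (60 °C, 30 minutes). After five chloroform washes, clean up the aqueous part on C18. In positive mode, pick the new [M+H]⁺, which is 52.91 Da lighter, and collect ion trap spectra at several normalized collision energies around 35%.

Trans side chains produce many fragments, notably an abundant one 130.074 Da below the precursor. That ion has lost an internal hydroxyornithine yet still carries all three acyl groups. Cis side chains produce a simple spectrum in which up to three acyl groups depart, each weighing 112.052 Da.

Be aware that cis also shows a slight loss of 130.063 Da, which is acyl plus water. Check the intensity and, ideally, the exact difference at a resolving power of roughly 100,000.

This is an empirical rule with limited support, and it has not been tested on mixed geometries or outside the ferrichromes. State that your assignment comes from MS/MS, and run reference compounds when neither pattern clearly dominates.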